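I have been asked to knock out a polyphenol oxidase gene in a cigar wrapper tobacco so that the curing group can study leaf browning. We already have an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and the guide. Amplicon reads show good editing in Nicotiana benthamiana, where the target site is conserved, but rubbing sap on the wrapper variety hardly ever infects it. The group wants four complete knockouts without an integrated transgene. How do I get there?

I should make the tobacco a rootstock, graft N. benthamiana onto it, and inoculate that scion once it has healed. Tobacco on top sounds better, since growing shoots import phloem sap, but I can expect about three times more editing with tobacco underneath, probably because it becomes more thoroughly infected. The evidence is narrow, so a few reversed grafts would be a sensible check for this variety.

I will do the following under insect-proof containment.

1. I match stems of healthy plants six to eight weeks old. I decapitate the tobacco, leave several leaves with their buds, split the stem about 1 cm, insert a wedge-cut N. benthamiana shoot, and wrap it.
2. I allow seven days of healing at 27°C and 80% humidity in continuous light, then switch to 25°C with 16-hour days.
3. I rub fresh sap from vector-infected N. benthamiana on two scion leaves and rinse. Symptoms should take about two weeks in the scion and two more in the tobacco, whose side shoots I keep.
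4. About a week later, I pick young, symptomatic tobacco leaves and calculate indel reads over total reads for each homeolog.
5. I culture sterilized discs from the best leaves for four to six weeks on Murashige and Skoog medium with 1 mg/L benzylaminopurine and no selection, then root shoots without hormone for about three weeks.
6. I genotype every target copy and test for virus by RT-PCR. Infected knockouts stay, because their seedlings should be virus-free. After selfing, I confirm both virus loss and inheritance.

The edited share of plants will be only about half the leaf editing frequency, apparently because infected cells regenerate poorly. Complete knockouts are rarer still. Allowing one in seven from well-edited leaves, four knockouts need 28 regenerants on average, so I will raise about 55.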